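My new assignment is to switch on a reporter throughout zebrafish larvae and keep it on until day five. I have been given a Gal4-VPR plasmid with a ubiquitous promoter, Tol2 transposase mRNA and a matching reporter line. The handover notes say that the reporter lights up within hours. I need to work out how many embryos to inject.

Early fluorescence tells me nothing about survival. With Tol2, I should expect 15 pg of ubiquitous Gal4-VPR plasmid to kill practically everything by day five. Most embryos tolerate QF-VPR, which shares the activation domain, so Gal4's DNA-binding domain is the likely cause. More injections would mostly buy me rare, weakly expressing survivors. I will switch to QF-VPR with a QUAS reporter. Because this ranking rests mainly on one laboratory's work, I will pilot 1, 3, 7.5 and 15 pg, then divide my target by the healthy, fluorescent fraction on day five.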